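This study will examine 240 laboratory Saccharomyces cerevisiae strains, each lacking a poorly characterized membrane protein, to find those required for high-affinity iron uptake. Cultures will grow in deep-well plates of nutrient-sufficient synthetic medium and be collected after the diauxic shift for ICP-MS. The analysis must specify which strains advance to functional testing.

A quick list of low-iron strains could omit real uptake mutants. Under these conditions, losing FET3 or FTR1 leaves iron statistically unchanged while raising molybdenum by roughly a fifth to twofold. We will therefore add Mo to the selection, although this strategy has not been benchmarked against other searches.

Each strain will be grown in four cultures supplemented with 0.52 μM Mo. Cells will receive four washes in 1 μM EDTA at about pH 8 and four in deionized water. Mo, Fe and Cu values will be normalized for biomass and plate. High Mo, low Fe or low Cu relative to the collection median, at a false discovery rate of 0.05, will define a candidate. Unflagged strains will not be declared uptake-competent.

Follow-up will cover iron-chelator sensitivity, iron-regulon induction, rescue by iron or copper, and glycerol growth with and without those metals. We will interpret these jointly, because mitochondrial defects can also raise Mo and induce the regulon, while uptake mutants can respire poorly. Every high-Mo strain will advance regardless of its iron value.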